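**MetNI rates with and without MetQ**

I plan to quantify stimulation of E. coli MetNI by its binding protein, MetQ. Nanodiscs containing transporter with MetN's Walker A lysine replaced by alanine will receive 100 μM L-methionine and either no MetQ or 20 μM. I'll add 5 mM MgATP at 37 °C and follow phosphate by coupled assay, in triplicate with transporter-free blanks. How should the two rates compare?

Let's start with where the phosphate comes from. MetQ has no ATPase activity of its own. It can only change the rate by docking on MetI and influencing closure of the two MetN subunits, which hydrolyse ATP at their interface.

Now we mark the mutation. The Walker A lysine contacts ATP's β and γ phosphates and is central to productive binding and hydrolysis. Because MetN is a homodimer, replacing it with alanine damages both sites. Could 5 mM MgATP rescue them? It might compensate for weaker binding, but it cannot replace the lysine's catalytic role, and neither can MetQ. We would need substantial residual turnover to measure stimulation, whereas we should expect roughly a few percent of normal at most. Contaminating ATPases could easily match that, and transporter-free blanks would miss any that came with the transporter preparation.

Would simply switching to wild type solve it? Here we meet a second problem. Both faces of a nanodisc are exposed, so our 100 μM methionine can reach MetN's regulatory C2 domains. Even after 20 μM MetQ takes its share, about 80 μM remains free, enough for substantial transinhibition. The mutation that relieves this is N295A, which lies in the regulatory domain and leaves the catalytic residues intact. The Walker A substitution does not do that job.

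So we should expect both rates to be at or near background, with no meaningful stimulation, and their ratio would tell us nothing about coupling. To measure stimulation, we should use MetN N295A with its Walker A lysine intact, or wild type with preloaded MetQ and minimal free methionine. We can keep the lysine mutant as our negative control and include MetQ alone to check for phosphate or ATPase carried in with it.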